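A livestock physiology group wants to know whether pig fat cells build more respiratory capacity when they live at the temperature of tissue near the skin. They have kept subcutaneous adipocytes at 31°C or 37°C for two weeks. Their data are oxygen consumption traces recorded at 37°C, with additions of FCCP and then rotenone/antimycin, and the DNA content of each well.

Start from what a trace supplies. Maximal respiration, M, is the peak FCCP rate minus the rotenone/antimycin rate, divided by DNA. It depends on both culture temperature and assay temperature, so write it as M(culture, assay). The effect of adaptation at assay temperature T is then:

D(T) = M(31, T) − M(37, T)

The group has only D(37), which can stand in for D(31) only if warming shifts both cultures equally. In mouse white adipocytes, that assumption can fail. Cool-adapted cells have a higher maximum at 31°C, yet controls can match them at 37°C, even though a roughly 2.5-fold basal difference persists at both temperatures. A D(37) near zero therefore establishes neither unchanged capacity nor reserve lost through adaptation.

It follows that the missing term must be measured. Run both pig cultures together at 31°C and at 37°C, titrating FCCP in all four conditions. Estimate both differences and test the interaction, D(31) − D(37). A positive D(31) that shrinks on warming indicates a masked gain. The evidence comes from one laboratory's mouse cells, so this test must decide whether pig cells behave similarly.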